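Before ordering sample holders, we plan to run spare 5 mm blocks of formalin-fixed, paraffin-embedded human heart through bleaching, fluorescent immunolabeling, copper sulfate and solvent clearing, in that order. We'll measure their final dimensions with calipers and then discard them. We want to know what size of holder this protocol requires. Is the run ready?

You have a quencher following a label, an arrangement that can sacrifice signal along with background. In cleared blocks, copper can weaken the stain, probably by acting on its fluorophores, and that may well happen to yours. Results vary between labs, so an imaging study would call for copper before the antibodies, checked on matched pieces.

But lost brightness misleads only when the answer depends on brightness. Yours comes from calipers, which read the same whether a block glows strongly or not at all.

Run it as written, with copper in its present place. Let the blocks finish clearing, measure all three dimensions, and choose a holder that fits the largest.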